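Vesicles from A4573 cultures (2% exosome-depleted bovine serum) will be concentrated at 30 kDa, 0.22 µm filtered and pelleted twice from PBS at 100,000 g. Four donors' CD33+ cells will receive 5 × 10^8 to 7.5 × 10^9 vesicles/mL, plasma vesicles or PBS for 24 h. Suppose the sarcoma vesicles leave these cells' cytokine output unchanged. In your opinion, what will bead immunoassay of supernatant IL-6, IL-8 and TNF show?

Cytokines carried in with the vesicles could, in principle, look like secretion. That would require enough to survive purification and stand out above the cells' own output. Although the 30 kDa step may retain some, free cytokines do not pellet at 100,000 g, and two spins should dilute them roughly a thousandfold or more before further dilution into culture. Any vesicle-bound remainder should be small beside normal myeloid secretion, especially of IL-8. Bovine cytokines are scarce at 2% serum and undergo the same washes. Carryover is therefore unlikely to register. IL-6, IL-8 and TNF should match each donor's PBS control within assay variation, with no trend across sarcoma vesicle doses.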